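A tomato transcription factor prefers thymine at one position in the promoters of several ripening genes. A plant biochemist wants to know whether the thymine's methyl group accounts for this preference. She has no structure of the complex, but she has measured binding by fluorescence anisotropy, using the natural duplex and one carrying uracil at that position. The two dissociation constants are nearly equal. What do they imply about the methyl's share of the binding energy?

Binding free energy is RT ln Kd, and each complex settles into its most favorable shape. Therefore RT ln[Kd(U)/Kd(T)] equals the methyl's contribution minus anything recovered by rearrangement. Zero could mean that both terms vanish or that they cancel.

Separating these possibilities requires a second estimate at that position, RT ln[Kd(C)/Kd(5-methyl-C)], and a check on shape. Footprint the thymine, uracil and methylcytosine duplexes with DNase I, free and saturated. Rescue by methylcytosine with a normal footprint supports recognition. Uracil cleavage that differs only when bound reveals an altered complex, although compensation remains an inference.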